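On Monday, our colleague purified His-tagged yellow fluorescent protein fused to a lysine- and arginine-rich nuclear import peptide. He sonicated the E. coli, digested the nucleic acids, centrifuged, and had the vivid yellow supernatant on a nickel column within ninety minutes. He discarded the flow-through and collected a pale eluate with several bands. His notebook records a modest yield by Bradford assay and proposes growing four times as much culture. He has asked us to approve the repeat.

The repeat should address capture before scale. A vivid load and a pale eluate suggest that much of the fusion went out with the flow-through or wash. Cationic fusions are prone to this, possibly because the His tag is inaccessible, and nuclease with fast handling does not ensure binding. His Bradford figure also counts contaminants as product.

He should divide one fresh lysate before centrifugation and process half as before. The other half should receive one-ninth of its volume of 2% sarkosyl (N-lauroylsarcosine), followed by 15–18 hours of gentle mixing at room temperature. He can then clarify, load and wash it, and elute with imidazole buffer containing 0.2% sarkosyl. This often gives much cleaner protein that remains folded.

Because the benefit is documented for few proteins, he should blot both flow-throughs and washes, and report yield as eluted protein times fractional purity. After dialyzing away the detergent, he should check clipping, aggregation and fluorescence per mole. He can then scale up the better route, if more culture is still needed.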